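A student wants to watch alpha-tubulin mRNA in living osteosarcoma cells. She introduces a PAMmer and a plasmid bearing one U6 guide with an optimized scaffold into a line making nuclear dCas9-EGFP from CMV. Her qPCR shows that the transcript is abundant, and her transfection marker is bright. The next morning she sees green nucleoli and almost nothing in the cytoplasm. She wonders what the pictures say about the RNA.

**1. How do images like these come about?**

Fluorescence marks the protein, whether or not it has found RNA. Guide-loaded dCas9, helped by the PAMmer, binds transcripts and accompanies them out of the nucleus. Unloaded dCas9 lingers in nucleoli. Her pictures probably show protein outnumbering guide, and say little about tubulin mRNA.

**2. What should she change first?**

She should place three to six full cassettes on one plasmid, repeating the U6 promoter, spacer, scaffold and terminator each time. Neither an abundant target nor a better scaffold guarantees that one is enough. Ideally, she should also use doxycycline-inducible dCas9, dosed so that nuclei are visible but cytoplasm is dark without guide. The PAMmer stays in.

**3. How can she test this explanation?**

The evidence for it is indirect, so she should compare one, three and six copies at 24 hours. In about 100 transfected cells each, she subtracts background from both compartment means and divides cytoplasm by nucleus. Values should rise with dosage, above equally sized non-targeting arrays. Overlap with smFISH then tests specificity.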